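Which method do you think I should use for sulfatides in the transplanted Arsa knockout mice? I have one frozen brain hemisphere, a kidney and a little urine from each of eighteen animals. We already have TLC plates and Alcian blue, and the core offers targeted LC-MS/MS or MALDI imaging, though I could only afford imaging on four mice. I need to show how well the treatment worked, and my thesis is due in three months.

Use targeted LC-MS/MS on all eighteen mice. It can quantify partial correction that TLC might miss, whereas imaging four mice would only be illustrative.

- Prioritize brain, then kidney, which may respond differently. Add urine, normalized to creatinine, if affordable.
- Powder each tissue frozen, because sulfatides are unevenly distributed, and submit about 20 mg. Save some for ARSA activity.
- Request total and individual sulfatides, including C16:0, C18:0, C24:0, C24:1 and hydroxylated species, with internal standard added before extraction.
- Compare with age-matched untreated knockouts and wild types, reporting the percentage of excess storage corrected.

Book the core now, and cut a few cryosections before powdering if you want an Alcian blue figure. If they can't deliver within six weeks, fall back on TLC densitometry with standards on every plate.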